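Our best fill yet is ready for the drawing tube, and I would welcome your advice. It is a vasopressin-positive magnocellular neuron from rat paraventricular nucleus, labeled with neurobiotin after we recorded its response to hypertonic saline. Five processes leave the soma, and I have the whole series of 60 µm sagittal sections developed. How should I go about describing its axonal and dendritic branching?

Most people would find the pituitary-bound axon and declare four dendrites. However, several processes could be axon-like, including offshoots of proximal dendrites. Trace each completely first, searching beyond myelinated tracts, where staining can drop out and return. Then make separate counts of main axons heading for the median eminence, their collaterals, and independent processes that travel far at even thickness or branch extensively into thin beaded strings. Keep short beaded dendritic branches apart as ambiguous. This anatomy rests on little evidence, so confirm your origins through focus and say "axon-like."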